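Tendon collagen has a spacing that repeats about every 68 nm, and stretch is quoted relative to its starting value. The glycating agent methylglyoxal shortens that starting value. Treated fibrils therefore seem more extensible even when they finish at the same spacing as controls.

A bat's torpor, or energy-saving cooling, is often judged against its skin temperature just before evening flight. At cool sites the skin may still be cold then, so the threshold sinks and torpor goes uncounted.

In both cases, the process under study has shifted the benchmark used to measure it.

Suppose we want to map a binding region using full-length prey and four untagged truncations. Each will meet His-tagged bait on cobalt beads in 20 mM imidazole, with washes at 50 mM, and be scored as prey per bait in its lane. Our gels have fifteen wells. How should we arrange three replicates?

The layout depends on whether the bait band is a fair benchmark, since one that follows the signal absorbs some of it.

| Case | Benchmark | What moves it | Error |
|---|---|---|---|
| Tendon | Starting spacing | Glycation | Fibrils seem to reach further |
| Bat | Preflight temperature | Prolonged cooling | Torpor is missed |
| Pull-down | Recovered bait | Possibly prey binding | Defects shrink |

The last direction is a particular fact about these beads: under stringent imidazole washing, bound prey can improve bait retention. How many pairs do this is unknown. If ours does, full-length prey gets the larger divisor, and a deleted region that matters could look dispensable in every replicate.

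Give each independent replicate its own complete set of eleven tubes: five with bait and prey, five with prey alone, and one with bait alone. Allow two gels per set, each with standards for both proteins. Fix bait input, prey dose, washes and fraction loaded. Compare background-subtracted prey with the full-length value and show recovered bait separately, dividing by it only if it consistently matches bait alone.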